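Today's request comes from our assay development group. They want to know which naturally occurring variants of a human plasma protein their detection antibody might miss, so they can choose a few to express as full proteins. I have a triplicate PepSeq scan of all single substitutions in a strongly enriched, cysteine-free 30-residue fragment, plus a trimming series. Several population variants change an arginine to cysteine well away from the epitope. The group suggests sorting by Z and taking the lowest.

If I simply sort, I may spend their expression budget on a property of the peptide assay. A lone cysteine tends to reduce PepSeq enrichment at any position. I should expect those arginine replacements to score low, with no rescue from dimer avidity.

I need a baseline first. I will take all cysteine substitutions outside the trimmed epitope, divide each Z by wild-type Z, and find the median. That also checks whether the effect holds here, since it is known from very few antibodies. A population variant near that median gives me no particular evidence of a lost contact.

Next I will plot the other flanking substitutions by amino acid. I expect sizeable swings both ways without a consistent trend, so an isolated dip is weak evidence too.

I will prioritise low-scoring variants at epitope positions where at least 12 of 19 replacements give mean Z below 5. The distant cysteines get lower priority, although only testing the folded proteins can show whether the detection assay misses them.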